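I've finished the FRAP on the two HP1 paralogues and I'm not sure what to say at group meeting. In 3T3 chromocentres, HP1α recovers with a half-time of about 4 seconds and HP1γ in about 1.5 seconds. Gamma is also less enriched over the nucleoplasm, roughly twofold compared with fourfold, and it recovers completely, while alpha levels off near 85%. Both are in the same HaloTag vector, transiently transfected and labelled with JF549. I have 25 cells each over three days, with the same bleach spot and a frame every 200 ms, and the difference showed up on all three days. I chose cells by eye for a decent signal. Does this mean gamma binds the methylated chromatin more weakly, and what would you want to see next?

Your data fit weaker binding by gamma, but they don't show that the difference lies in recognizing methylated H3K9. Recovery also depends on diffusion, available sites and interactions with DNA, RNA and other proteins. Alpha's hinge, for example, binds nucleic acids well.

At group meeting I'd say: "Tagged HP1γ exchanges faster and is less enriched at chromocentres than tagged HP1α in three independent experiments, consistent with weaker overall retention. About 15% of alpha does not recover within our imaging window." Show individual cells with each day's mean.

Next I'd want these, in order:

1. Plot half-time and enrichment against nuclear brightness, and compare the paralogues over a matched range. Choosing cells by eye is the main weakness, because excess HP1 can saturate sites, lowering enrichment and speeding recovery. If the ranges barely overlap, repeat with dimmer cells or low-expressing stable lines.
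2. Check alpha's plateau. Normalize to whole-nucleus fluorescence to account for the pool you bleached, and record for 60 to 120 seconds to see whether the missing 15% returns slowly.
3. Bleach nucleoplasm with the same spot, and include nuclear HaloTag alone as a diffusion reference. At twofold enrichment, roughly half of gamma's chromocentre signal could come from the fast nucleoplasmic pool, so don't convert half-times directly into off-rates.
4. Repeat with the tag at the other end. The difference may well be real, but HP1 needs to dimerize for stable binding, and a tag that one paralogue tolerates could disturb assembly of the other. If the gap narrows, check dimerization by running the labelled fusions on a size-exclusion column, with a monomeric mutant for reference.
5. Test chromodomain mutants that cannot bind the methyl mark, using V22M or the equivalent in your constructs' numbering. If the paralogues still differ, something besides methyl recognition contributes. If they converge, the difference requires that recognition, although their affinities could still be equal.
6. Swap the chromodomains and, separately, the hinges to see which carries the slow recovery. For a direct affinity claim, measure purified proteins against an H3K9me3 peptide by fluorescence polarization or ITC.

The brightness plot needs only your existing images, provided the settings matched, so do that before the meeting.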